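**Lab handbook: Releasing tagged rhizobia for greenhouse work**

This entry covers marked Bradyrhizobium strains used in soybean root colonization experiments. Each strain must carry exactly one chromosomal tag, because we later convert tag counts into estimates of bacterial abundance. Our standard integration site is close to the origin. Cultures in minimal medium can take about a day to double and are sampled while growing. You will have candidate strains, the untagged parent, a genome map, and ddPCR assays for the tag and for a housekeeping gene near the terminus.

1. **Obtain a reference assay within about 10 kb of the tag.** Choose a single-copy sequence outside the homology arms and absent from the delivery vector. This is the most important step. Replicating chromosomes contain extra copies of regions near the origin, so one tag can read about one and a half against the terminus gene. Adjacent loci are copied almost together.

2. **Do not waive step 1 for slow cultures.** The bias depends on replication time divided by doubling time, and both can be long. Calculations using another species' fork speed can badly underestimate it.

3. **Harvest replicate parent and candidate cultures at the same stage.** This makes the controls comparable. Do not rely on extra days of incubation, because age does not guarantee completed chromosomes.

4. **Run tag and neighbor in duplex.** Calculate λ = −ln(negative droplets/total droplets) for each channel to allow for multiply occupied droplets. Record λ_tag/λ_neighbor as the copy number.

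5. **Run the native insertion site against the neighbor in the parent.** This shows how a true single copy behaves. Provisionally expect 1.0–1.2, with more scatter when DNA is scarce, and set the release range from these replicates.

6. **Measure neighbor/housekeeping in both strains.** This measures the positional bias directly. Evidence on its size covers few slow growers, and it may be smaller or larger in ours.

7. **Correct any tag/housekeeping value within its own extract.** Divide it by that extract's neighbor/housekeeping ratio. A standing correction factor is unsafe because harvests may differ.

8. **Decide on the local ratio.** A value within the parent's range, with similar positional bias in both strains, supports one tag. A reproducibly higher value requires tests for vector backbone and additional insertions.

9. **Confirm the structure before release.** Use PCR across the whole locus or sequencing, because the right count does not prove the right arrangement.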